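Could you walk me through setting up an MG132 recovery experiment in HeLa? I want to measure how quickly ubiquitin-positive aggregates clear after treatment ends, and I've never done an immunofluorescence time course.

Start with 5 µM MG132 for eight hours, shortening this if many cells detach.

- Seed 30,000 cells per coverslip in 24-well plates the day before, using one plate per time point so fixative never reaches live cells.
- After treatment, wash three times with warm medium and collect at 0, 4, 8, 24 and 48 hours.
- Fix in 4% paraformaldehyde for 15 minutes, then refrigerate in PBS to stain everything together.
- Permeabilise in 0.2% Triton for ten minutes and block in 3% BSA for 30.
- Apply FK2 anti-ubiquitin (try 1:500) overnight at 4°C, wash, then add fluorescent secondary and DAPI for an hour. Wash and mount.

Include DMSO, continued-MG132 and secondary-only controls. Using identical exposures, score the aggregate-positive fraction of 200 cells per condition across three repeats. Track cell numbers too, because death can mimic clearance.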